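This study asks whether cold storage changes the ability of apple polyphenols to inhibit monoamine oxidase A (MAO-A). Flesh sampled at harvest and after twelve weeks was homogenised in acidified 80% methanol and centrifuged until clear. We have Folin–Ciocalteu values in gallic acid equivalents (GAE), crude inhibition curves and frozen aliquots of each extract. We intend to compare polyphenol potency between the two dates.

Crude IC50 values in GAE could overcredit polyphenols. Clarified apple extracts retain substantial thaumatin-like protein, and the protein fraction itself inhibits MAO-A. We will therefore separate the two before comparing dates.

Extract equivalent to 20–35 mg of flesh will be run on reducing 15% SDS-PAGE beside sample buffer, looking for a Coomassie band near 33 kDa. Bradford values will be checked against band intensity because polyphenols interfere.

We will load 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Protein should elute near 0.6 column volumes. Polyphenols stick, so collection will continue past 1.3 volumes. A final pool will be released with 1 mL of 1 M NaOH and promptly neutralised.

After confirming that the polyphenol pools lack the band and remeasuring GAE, we will assay crude extract, protein and pools against matched blanks. The primary comparison will use the polyphenol pools. Protein potency will be reported in protein units, noting that bound polyphenols may contribute.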